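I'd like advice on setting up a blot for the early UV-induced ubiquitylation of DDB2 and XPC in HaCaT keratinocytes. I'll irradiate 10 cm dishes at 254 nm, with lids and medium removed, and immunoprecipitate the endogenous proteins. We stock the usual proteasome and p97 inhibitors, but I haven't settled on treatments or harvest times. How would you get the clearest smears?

People often lose their UV dose to plastic or medium, but you are removing both.

Think instead about when your signal is made. It appears all at once, from a limited stock that the cell keeps replenishing by dismantling earlier products. Interrupt the dismantling too soon and the stock may be gone when you need it.

Both kinds of inhibitor in your freezer interrupt the return of ubiquitin. Used ahead of the lamp, they could give you faint smears and the false impression that these keratinocytes barely respond.

Specifically, an hour's pretreatment with 10 µM NMS-873 can suppress induced ubiquitylation much as 50 µM MG132 can. Depletion of free ubiquitin is the probable explanation, though it is inferred. The loss can outweigh any conjugates you trap, so DDB2 may crowd onto lesions while bearing less ubiquitin. Other groups have had mixed results, so find out how your cells behave.

I'd start with no inhibitor, 30 J/m², and harvests at 5, 15 and 30 minutes. Lyse under denaturing conditions and digest with nuclease. At the best time, compare vehicle with NMS-873 added an hour before or immediately after UV, with a mock-irradiated dish for each. Express ubiquitin per recovered target, relative to mock-irradiated vehicle, and probe free ubiquitin if both smears fade. I can't promise that late addition helps, so use it only if it improves on vehicle.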